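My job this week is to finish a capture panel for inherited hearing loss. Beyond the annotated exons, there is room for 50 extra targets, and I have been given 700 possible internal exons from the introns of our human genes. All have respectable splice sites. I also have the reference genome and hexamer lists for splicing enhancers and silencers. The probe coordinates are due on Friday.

The obvious first move is sorting by motif density inside each candidate, but that would waste probes on uniformly favorable regions. Real exons usually stand out from their own introns, while most pseudo-exons blend in.

For each list, I'll compute (De − Di) / max(De, Di), using zero if both vanish. De is the motif-covered fraction of the candidate, trimmed by 3 nucleotides per end. Di covers 100 intronic nucleotides per side, skipping 20 upstream and 6 downstream. I'll prioritize positive enhancer scores and negative silencer scores, expecting the larger improvement for silencers.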